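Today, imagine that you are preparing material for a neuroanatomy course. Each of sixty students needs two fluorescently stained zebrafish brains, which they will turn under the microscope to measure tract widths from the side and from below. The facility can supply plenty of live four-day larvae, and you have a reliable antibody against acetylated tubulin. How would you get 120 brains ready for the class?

Most of us would reach for paraformaldehyde and a pair of forceps. That works, but allow five minutes a brain and you have signed up for ten hours.

You can have the whole batch come apart instead, provided you decide before fixation. Put anesthetized larvae in 2% trichloroacetic acid in PBST, which is PBS with 1% Triton X-100, for several hours at room temperature. The acid precipitates proteins without cross-linking them, probably making connective tissue easier to digest. Wash, then rock in collagenase, 1 mg/mL in PBS, for ten to twenty minutes. When the bodies start to loosen, or twenty minutes are up, wash several times in PBST. Now swirl them gently in a dish. Out come whole brains, ready for blocking and staining.

Your tubulin antibody works well on these, as does anti-GFP. Some other antigens fare badly, and your students will see little detail in bright field. There is no established yield, so rehearse with a few larvae, count the intact brains, and look for unbroken tracts by fluorescence.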